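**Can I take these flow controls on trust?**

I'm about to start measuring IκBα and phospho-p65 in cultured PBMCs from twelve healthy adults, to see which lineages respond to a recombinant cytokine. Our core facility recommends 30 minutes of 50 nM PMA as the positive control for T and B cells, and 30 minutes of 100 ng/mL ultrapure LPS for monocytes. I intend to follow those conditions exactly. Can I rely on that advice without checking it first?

**Best answer**

Yes, you can rely on that choice, because your cells, doses and timing are the ones for which it's established. You don't need a separate optimization experiment. I would just add one tube on the first day to verify your own preparation.

Under these conditions, PMA drives IκBα loss and p65 phosphorylation in virtually every T cell and B cell, even though people often expect T cells to need ionomycin as well. It fails to produce a robust response in monocytes, for reasons that remain unresolved. That makes the LPS tube essential, since without it you couldn't tell whether monocytes were ignoring your cytokine or the assay was failing in that gate. LPS gives a strong monocyte signal and none in T or B cells at 30 minutes, so neither control replaces the other.

Here is the procedure.

1. Alongside each donor's cytokine sample, set up vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS, at 200 μL per tube. For the first donor only, include PMA plus ionomycin.
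2. Hold the tubes in a 37°C water bath for 30 minutes.
3. Stop each with 2 mL of BD Phosflow Lyse/Fix buffer and leave it at 37°C for 10 minutes.
4. Pellet and wash the cells, then give them 30 minutes on ice in BD Perm Buffer II.
5. Wash, block, and stain for IκBα, phospho-p65, CD3, CD20 and HLA-DR.
6. Gate the three lineages and overlay each on the same gate from that donor's vehicle tube.

In the first donor, confirm that PMA alone moves essentially all T and B cells, and tally the events in each gate so that you notice any missing monocytes. If many lymphocytes stay at baseline, look first at your PMA stock and handling.

Go ahead and plan all twelve donors around PMA alone for T and B cells and LPS for monocytes.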